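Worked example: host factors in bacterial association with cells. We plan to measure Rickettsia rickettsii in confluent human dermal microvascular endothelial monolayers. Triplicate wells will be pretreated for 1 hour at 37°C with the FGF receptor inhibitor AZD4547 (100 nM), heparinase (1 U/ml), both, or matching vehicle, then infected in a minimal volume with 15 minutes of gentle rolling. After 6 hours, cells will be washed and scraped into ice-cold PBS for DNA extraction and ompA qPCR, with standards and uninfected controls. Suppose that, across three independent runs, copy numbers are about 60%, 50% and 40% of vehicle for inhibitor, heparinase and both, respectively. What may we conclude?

Fewer bacterial copies could reflect fewer surviving host cells. To explain these results, however, the treatments would have to remove or disable roughly half the monolayer within seven hours. AZD4547 at 100 nM is a conventional concentration for FGF receptor inhibition, and heparinase trims surface sugars without digesting adhesion proteins. Such extensive damage to confluent cells is unlikely and would usually be visible. Normalizing to a host gene in the same extracts would account for minor losses.

The assay also counts both internalized bacteria and those still attached after washing. This limits the mechanistic interpretation, but suits the stated question of association. Six hours allows little rickettsial replication, so altered growth is unlikely to account for a halving.

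The supported conclusion is that FGF receptor inhibition and heparinase reduce cell-associated R. rickettsii by about 40% and 50%, implicating receptor kinase activity and heparan sulfate in early association. The combined result, 40% remaining, is somewhat above the 30% expected from independent effects. That is compatible with overlapping roles, but the gap is too small to establish a shared pathway. Distinguishing attachment from entry would require differential staining of external and internal bacteria.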